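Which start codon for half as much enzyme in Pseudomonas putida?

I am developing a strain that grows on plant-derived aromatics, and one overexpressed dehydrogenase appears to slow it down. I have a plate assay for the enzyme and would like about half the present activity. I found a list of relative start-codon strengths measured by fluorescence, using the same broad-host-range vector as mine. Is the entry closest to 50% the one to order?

Randomize the dehydrogenase's whole start codon and screen for half activity. Order one primer with N at those three bases, assay roughly 100 transformants against the parent, and normalize to cell density. Sequence those near your target, then recreate them and check activity and growth.

The listed percentages belong to the fluorescent protein. A different gene can change them severalfold and reshuffle even the canonical starts, and sharing a vector does not prevent that. The evidence comes from E. coli only, so use your first plate to see what range Pseudomonas actually offers.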